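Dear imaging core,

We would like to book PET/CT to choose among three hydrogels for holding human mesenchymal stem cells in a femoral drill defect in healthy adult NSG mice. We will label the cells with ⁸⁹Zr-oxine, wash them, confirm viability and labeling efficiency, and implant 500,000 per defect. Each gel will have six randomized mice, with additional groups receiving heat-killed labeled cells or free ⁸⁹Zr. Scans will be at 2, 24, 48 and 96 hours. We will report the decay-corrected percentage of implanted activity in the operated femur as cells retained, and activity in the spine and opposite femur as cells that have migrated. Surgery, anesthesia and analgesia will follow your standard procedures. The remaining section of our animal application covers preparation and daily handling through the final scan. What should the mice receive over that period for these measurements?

The scanner will see ⁸⁹Zr whether or not it is still inside a cell, so I need to consider where it goes when implanted cells die or leak. Washing and checking viability establish a clean starting preparation, but some death over four days in a defect is likely. Released zirconium binds avidly to bone mineral, and a freshly drilled femur offers exposed mineral right beside the cells. Label captured there would count as retention, while label reaching the spine or opposite femur would count as migration. A gel that kills cells could therefore score well.

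Could the controls correct for that? The killed cells and free isotope will show where released label goes, but I cannot simply subtract them, because each gel will release an unknown amount on its own schedule. CT cannot help much either, since PET will not resolve the gel from the adjacent bone. Physical decay is no obstacle with a half-life of about 78 hours, and fasting or warming to control glucose uptake has no bearing on this tracer.

I would rather intercept the escaped isotope. Deferoxamine binds zirconium tightly, and the complex leaves through the kidneys. It enters cells slowly, so I expect it to spare most of the label in living cells. However, it clears quickly and is much better at preventing mineral binding than reversing it, which argues against dosing only before scans. It can also chelate iron and alter hypoxia signaling, but identical treatment across gels makes that an acceptable cost for a short retention comparison.

I am fairly confident this will reduce distant skeletal uptake, and less sure it will outcompete mineral inside the defect or clear label held in dead cell debris.

I would request continuous deferoxamine for every group, delivered by a primed subcutaneous osmotic pump from the day before implantation through the 96 hour scan, with normal food and water and a dose agreed with the veterinarian. Before the main cohort, confirm in a few mice given free isotope or killed cells in the defect that this dose clears the femoral signal. Any residual signal there will show how cautiously the gel differences must be read.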